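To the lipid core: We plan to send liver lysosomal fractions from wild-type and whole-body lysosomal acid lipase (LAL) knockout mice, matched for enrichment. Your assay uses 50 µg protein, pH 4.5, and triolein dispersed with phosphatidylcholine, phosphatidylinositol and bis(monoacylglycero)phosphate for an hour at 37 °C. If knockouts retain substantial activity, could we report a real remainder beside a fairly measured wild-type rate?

An artificial droplet substitutes for a natural surface here, and proteins deprived of their normal contacts can look feeble. Bcl-xL, for example, can stop inhibiting a calcium channel when its membrane anchor is removed, possibly because it is no longer positioned properly.

For LAL, the trouble requires a surface lacking negatively charged phospholipids. On phosphatidylcholine alone it works poorly while other acid lipases carry on, so knockouts can appear normal. However, the other two phospholipids you list are both negatively charged, so your wild-type enzyme has the support it needs.

Yes, you could report that, attributing the remainder to other acid lipases. Send the fractions as planned, and we will run the standard mixed emulsion and return both rates in absolute units.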